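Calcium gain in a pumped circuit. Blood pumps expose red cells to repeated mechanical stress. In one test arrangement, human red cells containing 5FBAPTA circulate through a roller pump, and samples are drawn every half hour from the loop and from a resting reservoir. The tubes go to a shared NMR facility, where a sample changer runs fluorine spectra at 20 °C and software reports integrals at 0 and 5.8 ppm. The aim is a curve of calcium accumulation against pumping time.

Fluorine signals from these samples arise because the trapped chelator resonates at different positions according to its state. The free form defines 0 ppm, and calcium binding moves it to about 5.8 ppm. A further calcium-carrying form, thought to be associated with hemoglobin, lies near 7.3 ppm. In a probe at 20 °C, this last resonance is too broad to distinguish from the baseline. The automated report can consequently omit around a third of the chelated calcium and give too shallow an accumulation curve. Widening the integration window will not reliably recover it.

Prepare the cells with carbon monoxide so that their hemoglobin is diamagnetic, then allow 100 minutes at 37 °C for loading with roughly 4 mmol of ester per liter of cells. Run the circuit at whatever temperature the test demands, including a sample at time zero.

Wash each withdrawn sample promptly in saline without calcium. Damaged cells release chelator that interferes near 5.5 ppm, and any calcium carried over would reach the indicator on lysis. Freeze and thaw the washed cells, since the broad resonance remains indistinct in intact cells even when warm.

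Most importantly, have the facility acquire relaxed spectra at 37 °C and supply the raw data. Automatic baseline routines can remove a wide peak. Fit the free (F), calcium-bound (B) and protein-associated (P) areas yourself, then determine total chelator per liter of cells, C, by standard addition of the potassium salt.

Plot C(B + P)/(F + B + P), less its initial value, against time. The slope is the net flux, exclusive of calcium the cells export, and should be compared with the reservoir's slope.

The third species has been identified only indirectly, and its share is too uncertain to serve as a correction factor. Validate the procedure by accounting for all loaded chelator, confirming that P rises with calcium and ionophore, and running one lysate at both temperatures.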